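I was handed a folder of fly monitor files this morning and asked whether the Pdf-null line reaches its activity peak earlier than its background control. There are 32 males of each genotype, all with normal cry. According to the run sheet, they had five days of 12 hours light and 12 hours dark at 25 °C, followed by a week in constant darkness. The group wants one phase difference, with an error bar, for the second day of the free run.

My first thought is whether lamp brightness could decide the sign of this answer. That happens in constant light when CRY and PDF signaling are both missing. The eyes still report light, and the activity peak can land hours before or after the control's, depending on intensity. For such a job I would ask for runs at several light levels.

These flies have CRY, though, and they free-ran in the dark. No light was falling on them on the day I am scoring, so the ordinary comparison will do.

I will exclude dead flies, fit a cosine to each remaining fly's day-two counts, and take the circular mean of the peak times for each genotype. With d as mutant minus control, my estimate is ((d + 12) mod 24) − 12, where a negative value means earlier. Resampling flies will give the interval.

Pdf mutants tend to run fast and lose rhythmicity in darkness, so I will put period and the rhythmic fraction beside the estimate. The files I have are enough, and I can start now.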